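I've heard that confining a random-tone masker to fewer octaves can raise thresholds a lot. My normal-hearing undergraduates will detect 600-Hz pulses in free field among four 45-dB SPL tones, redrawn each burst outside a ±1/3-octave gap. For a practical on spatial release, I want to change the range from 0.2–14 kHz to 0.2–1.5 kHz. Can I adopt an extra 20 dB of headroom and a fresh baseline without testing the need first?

A rushed run based on density's 4-dB forecast could start below threshold, and the old baseline would understate release. So yes, adopt both now. With your stimuli, expect thresholds to average about 20 dB higher, and allow possibly more for co-located sources. The cause is unknown, and listeners, practice and density could contribute, so before comparing ranges, interleave quiet, broadband, narrow and density-matched broadband conditions in a few students. Calculate release within each range, and keep the headroom unless the gap disappears without density matching.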